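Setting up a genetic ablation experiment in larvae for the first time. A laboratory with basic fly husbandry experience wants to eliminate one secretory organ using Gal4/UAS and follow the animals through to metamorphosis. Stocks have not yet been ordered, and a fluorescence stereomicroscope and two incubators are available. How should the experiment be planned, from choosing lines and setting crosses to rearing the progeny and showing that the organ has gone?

Order two Gal4 drivers for the organ, UAS-reaper or UAS-hid, UAS-GFP and tub-Gal80ts. First cross each driver to GFP to check timing and expression elsewhere, which can make ablation lethal. For salivary glands, use hid with GawB-derived hsp70-Gal4, which is active there without heat shock. Stay below 30°C and feed moist yeast paste.

Cross about ten virgin reaper or hid females to five driver males, ideally carrying GFP too, alongside driver-only and UAS-only controls. Use larval balancer markers to identify the right progeny. Collect eggs for four hours, rear 30 larvae per vial at 25°C in at least three vials, and score pupariation and eclosion daily.

If animals die early, change the driver, or add Gal80ts, keep them at 18°C and shift to 29°C at the chosen stage. Start building that stock immediately, since it takes about six weeks.

Screen for lost fluorescence against GFP-labelled controls, then dissect at least ten larvae per genotype, because a surviving organ can be too dim to see.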